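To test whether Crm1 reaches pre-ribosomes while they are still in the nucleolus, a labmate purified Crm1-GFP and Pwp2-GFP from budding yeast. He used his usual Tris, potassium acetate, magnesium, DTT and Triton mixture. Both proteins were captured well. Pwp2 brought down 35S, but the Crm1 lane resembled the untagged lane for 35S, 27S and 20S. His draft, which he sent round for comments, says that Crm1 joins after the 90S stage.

This pattern can arise when the buffer preserves assembly-factor binding but loses exportin interactions. Even Crm1's established cargoes, marked by 27S and 20S, are missing, so the absent 35S says nothing about timing.

He should repeat binding and all four washes in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, inhibiting proteases and RNases. Replacing only the detergent may not suffice. He can expect all three precursors without supplying Ran, and should withdraw the claim meanwhile.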